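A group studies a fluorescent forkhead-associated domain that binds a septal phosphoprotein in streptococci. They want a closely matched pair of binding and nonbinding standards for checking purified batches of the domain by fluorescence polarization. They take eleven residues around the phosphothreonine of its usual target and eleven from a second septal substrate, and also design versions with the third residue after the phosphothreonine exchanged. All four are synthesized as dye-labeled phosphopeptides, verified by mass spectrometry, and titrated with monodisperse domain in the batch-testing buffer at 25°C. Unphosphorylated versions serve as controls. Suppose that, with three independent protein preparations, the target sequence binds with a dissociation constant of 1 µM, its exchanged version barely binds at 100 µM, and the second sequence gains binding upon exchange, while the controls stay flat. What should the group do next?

A useful pair of standards must differ in binding because of the domain's normal recognition site, and by enough to make a poor batch obvious. Polarization can also rise when a dye sticks to protein or when a peptide associates with aggregates. Here the unphosphorylated controls stay flat and the protein is monodisperse, which leaves little room for either explanation. Three independent preparations make a peculiarity of one batch unlikely.

The weak binder could be misleading if it lacked its phosphate or had been made incorrectly, but mass spectrometry has verified it. A subtler possibility is that it binds while its dye remains too mobile to report the event. That is unlikely for a peptide differing at just one residue from a tracer that reports well. Moreover, the reciprocal exchange confers binding on the second sequence. Loss in one background and gain in another fit the established role of the third residue after phosphothreonine in recognition by forkhead-associated domains.

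The separation is ample for the intended use. With tracer well below the dissociation constant, 10 µM domain should bind about 90 percent of the target peptide. Even if the exchanged peptide had a dissociation constant as low as 100 µM, only about 9 percent would be bound, and its actual affinity appears weaker. The measurements were made in the batch-testing buffer, so no change of conditions needs bridging. Whether these short peptides reproduce recognition of whole proteins at the septum remains open, but checking purified batches does not depend on that. Further substitutions or structural work would cost material without changing the choice.

The group can confidently adopt the target phosphopeptide and its exchanged version as the binding and nonbinding standards. Each batch should be titrated through the region around 1 µM at 25°C, because a single saturating concentration could conceal a partial loss of active protein. The three existing preparations supply the initial reference curves, and routine testing can begin.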